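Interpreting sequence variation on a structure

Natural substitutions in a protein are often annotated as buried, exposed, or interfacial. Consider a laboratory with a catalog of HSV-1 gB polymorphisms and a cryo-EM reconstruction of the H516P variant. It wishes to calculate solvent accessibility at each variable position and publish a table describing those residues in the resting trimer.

Such a table is only as good as the conformation behind it. H516P holds gB in an open, primed state with altered interfaces, since the straight central helix it disrupts belongs to the closed trimer as well as the postfusion one. Calculate accessibility from closed wild type instead. Extract the full-length protein in DDM/CHS at pH 8, classify particles in three dimensions, and model the straight-helix, sealed-apex class. This should be the large majority, though evidence is sparse enough to warrant counting. S392C/A527C alone provides uniform closure but misrepresents the loop around 392.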